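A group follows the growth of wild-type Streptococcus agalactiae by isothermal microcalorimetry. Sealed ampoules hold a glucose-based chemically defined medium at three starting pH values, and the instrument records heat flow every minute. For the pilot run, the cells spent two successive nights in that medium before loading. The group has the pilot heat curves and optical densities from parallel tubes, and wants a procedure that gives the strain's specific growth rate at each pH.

During balanced growth, heat flow is proportional to biomass, so P(t) = P0 × exp(μt), and the slope of ln P gives μ. But the instrument adds up heat from every genotype present. With a faster variant in the ampoule, the slope becomes approximately (1 − f)μ + fμm, where f is the variant's fraction and μm is its rate.

That fraction depends on the culture's history. After g wild-type generations, the odds f/(1 − f) have multiplied by 2^(g(μm/μ − 1)). Defined medium can favor mutants of fabT, which encodes the repressor of fatty acid synthesis, enough that they reach a fifth or more of the population in one to three overnights. The pilot may therefore overstate wild-type growth. Since g sits in the exponent, the remedy is to cut generations in defined medium.

1. Grow at least three colonies from Todd Hewitt agar separately overnight in Todd Hewitt broth, which is not known to favor these mutants.
2. Dilute into fresh broth, grow to an OD600 near 0.4, and keep a reference pellet.
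3. Wash twice in sugar-free defined medium and load the test media at about 0.05, including a no-sugar ampoule.
4. Omit the first one or two doublings, fit the straight part of ln P, and report lag separately. If no straight part appears, add only two or three same-day doublings in defined medium. Total g by summing log2(final OD/starting OD) over those steps and the assay.
5. Sanger sequence fabT from the pellet and each ampoule's whole final population. Estimate f as mutant peak height divided by mutant plus wild-type heights. Frameshifts give overlapping traces, and variants below about 15–20% each can be missed.

Evidence for this selection is limited to one strain background and one low-potassium recipe. To check yours, sequence triplicates after one and three passages in both media.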